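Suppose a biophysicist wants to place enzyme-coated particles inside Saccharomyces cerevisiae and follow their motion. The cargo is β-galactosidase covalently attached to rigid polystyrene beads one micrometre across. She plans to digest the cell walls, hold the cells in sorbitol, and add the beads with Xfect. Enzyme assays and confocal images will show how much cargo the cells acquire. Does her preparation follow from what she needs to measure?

Begin with the sources of the signal once free cargo has been removed:

Total activity = activity inside cells + activity attached outside.

For cargo to contribute to the first term, it must pass the wall and then the plasma membrane. When the cargo is soluble β-galactosidase, Xfect gets it into intact S. cerevisiae, and the total is about the same as in spheroplasts. Digesting the wall is then an unnecessary step.

Here, however, each enzyme molecule can go only where its bead goes. The free tetramer is less than 20 nanometres across, whereas the bead spans 1,000 nanometres, a sizeable fraction of the whole cell. A rigid object that large cannot pass through an intact wall. With the wall on, the first term would be zero, and any bead signal would come from outside.

It follows that the wall must come off before the beads can even reach the membrane. Whether they then enter is a question for the confocal images. She should prepare osmotically supported spheroplasts as planned.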